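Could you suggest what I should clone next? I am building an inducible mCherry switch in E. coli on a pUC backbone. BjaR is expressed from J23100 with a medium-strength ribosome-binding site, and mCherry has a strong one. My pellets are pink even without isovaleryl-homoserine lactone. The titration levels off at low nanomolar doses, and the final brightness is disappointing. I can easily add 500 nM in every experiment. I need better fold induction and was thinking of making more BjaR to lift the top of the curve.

I would make much less BjaR. With a strong promoter on pUC, even a medium ribosome-binding site (RBS) can leave the activator in enormous excess. It then turns on transcription without ligand, which would explain your pink pellets, and it can also hold down induced output. Competition for resources may cause that second effect, but this is unproven. Adding more could worsen both ends of your curve.

1. Knock out bjaR in the present plasmid. If the uninduced signal disappears, continue with this plan. If it remains, work on the reporter promoter or upstream readthrough.

2. Replace the bjaR RBS with BBa_B0033, nominally 1% as strong as BBa_B0034. This is the change that matters most, because a modest reduction may leave you still in excess. Also build a BBa_B0034 reference and an even weaker design with an inefficient non-canonical start codon. Keep the mCherry RBS as it is.

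3. Titrate all three beside your current plasmid, from zero to beyond 500 nM. Include medium blanks and cells without mCherry.

4. Fit corrected fluorescence per optical density to S = b + (a − b)c^h/(EC50^h + c^h), where c is dose, EC50 is the midpoint and h is steepness. Inspect the baseline b and plateau a separately. Expect b to drop sharply, while a may rise.

5. Pick the highest S(500 nM)/b, making sure the baseline is measurably above autofluorescence so that the ratio is meaningful.

6. Check that EC50 × 19^(1/h) is at most 500 nM, which gives you at least 95% of the response. Stop weakening when you would lose that margin or the ratio no longer improves.

Budget for an EC50 several times to a few tens of times higher. Your generous dose should cover that. If you later need trace detection, try the BjaR substitution S107R to recover sensitivity separately.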